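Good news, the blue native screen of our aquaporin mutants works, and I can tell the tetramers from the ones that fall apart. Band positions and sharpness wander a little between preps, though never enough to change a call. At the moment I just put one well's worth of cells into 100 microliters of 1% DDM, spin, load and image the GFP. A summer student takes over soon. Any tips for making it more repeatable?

Your assay sounds healthy, and a little wandering is normal for blue native gels. The most useful change is to fix the amount of cells going into that 100 microliters, since the ratio of detergent to protein and lipid affects both mobility and sharpness. Measure total protein in a few good preps with a BCA assay, make that the target, and have the student stay within about 20% of it.

I'd put the rest on a one-page protocol:

- Keep seeding density, DNA amount and harvest time constant, and remove all the wash buffer, because leftover salt distorts bands.
- Use single-use frozen aliquots of 10% DDM from one lot.
- Write down your current solubilization and spin settings. Typical ones are 30 minutes of gentle mixing and 20 minutes at 20,000 g, both at 4 °C.
- Load equal volumes with the same amount of Coomassie G-250, usually 0.25% for 1% DDM, and keep the gel type and run settings fixed.
- Include wild type and one mutant that falls apart on every gel, and score against those lanes using unsaturated images.

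Leave an annotated picture of a good gel, and have the student run a few known mutants alongside you once. Remind them never to heat the samples and to image before fixing, which kills GFP fluorescence.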